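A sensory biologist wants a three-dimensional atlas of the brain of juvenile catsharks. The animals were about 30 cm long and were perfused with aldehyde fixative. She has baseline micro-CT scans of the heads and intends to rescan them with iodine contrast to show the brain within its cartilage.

Begin with the beam, which contains a range of X-ray energies. Dense material preferentially removes the lower energies, leaving a more penetrating beam. Reconstruction assumes no such change, so it underestimates attenuation between dense objects.

Iodine accumulates strongly in lenses, creating two such objects beside the brain. The resulting error depends on position, whereas air and water calibration rescales every voxel alike. It follows that the sources should be removed before staining.

Therefore, nick each moist eye at the corneal margin, sever the lens's ligament and muscle, and ease the lens out. Since pulling on the optic nerve could disturb the brain, leave both eye cups seated.

Iodine diffuses through skin, nostrils, mouth and cut neck, so the braincase can remain closed provided the bath is renewed. Begin with 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature, replacing it every two days for ten days.

This reasoning predicts the bias's direction, but its size is unmeasured. Scan at each renewal to check orbital streaking and penetration.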